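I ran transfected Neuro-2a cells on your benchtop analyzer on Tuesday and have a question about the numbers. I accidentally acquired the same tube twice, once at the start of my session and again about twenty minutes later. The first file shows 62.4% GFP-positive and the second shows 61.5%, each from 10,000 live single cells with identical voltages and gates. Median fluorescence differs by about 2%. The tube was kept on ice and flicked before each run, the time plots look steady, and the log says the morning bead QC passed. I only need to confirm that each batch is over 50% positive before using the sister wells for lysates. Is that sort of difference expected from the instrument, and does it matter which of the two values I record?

Yes, that difference is expected, and either value is fine to record. Your batch is comfortably over 50%, so go ahead with the lysates.

When you count 10,000 cells at about 62% positive, random sampling alone gives each reading a standard error of about 0.5 percentage points. Two readings of the same tube should fall within about 1.4 points of each other 95% of the time, and yours differ by 0.9. A 2% shift in median fluorescence is also ordinary repeat variation. With steady time plots and a passed bead QC, there is no reason to suspect the instrument or rerun the sample.

I would record 62.4%, because using the first acquisition matches what you do for batches that you only run once. Keep both files and note that a repeat twenty minutes later gave 61.5%. They count as one sample, since both came from the same tube.

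For future batches, one acquisition of 10,000 live single cells is plenty, with the GFP gate set on untransfected or mock-transfected Neuro-2a cells. Counting error would only affect your decision within about a point of 50%, in which case collecting 50,000 cells would tighten the estimate.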